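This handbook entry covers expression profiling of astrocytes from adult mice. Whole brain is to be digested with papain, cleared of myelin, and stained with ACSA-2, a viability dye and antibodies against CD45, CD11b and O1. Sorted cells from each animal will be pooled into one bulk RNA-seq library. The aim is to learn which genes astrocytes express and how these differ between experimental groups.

A quick sort of everything ACSA-2-positive can credit astrocytes with neuronal and vascular transcripts. Including the intermediately stained events raises both signals, despite the exclusion antibodies.

1. Gate live singlets lacking CD45, CD11b and O1, because myeloid cells can bind the antibody and mature oligodendrocytes stain weakly.
2. Outline ACSA-2-high and ACSA-2-intermediate events separately. View their forward and side scatter to confirm that the populations differ.
3. Pilot high-only, combined and unsorted samples by qPCR for astrocyte, neuronal and endothelial markers, recording yields. Neither the size of the purity gain nor any astrocyte loss is established. If neither sort depletes contaminants well, review the preparation and gates.
4. Collect only the high population, with identical criteria across groups. This is the step that lowers both unwanted signals.
5. Compare log2 transcripts per million for Aldh1l1 and Aqp4 (astrocytes), Tubb3 and Snap25 (neurons), and Pecam1 and Tie1 (endothelium). Poor neuron survival doesn't guarantee an absence of neuronal RNA.

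Traces will remain. Accept libraries with strong astrocyte markers and low levels of both other sets.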